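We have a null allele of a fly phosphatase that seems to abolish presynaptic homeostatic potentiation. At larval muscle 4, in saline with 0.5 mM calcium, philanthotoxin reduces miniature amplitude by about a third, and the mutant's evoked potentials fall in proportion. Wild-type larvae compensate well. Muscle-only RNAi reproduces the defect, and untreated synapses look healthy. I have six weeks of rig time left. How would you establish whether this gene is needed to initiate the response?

An increase in release appears only if potentiation has been both induced and expressed, and low calcium can prevent expression in a mutant whose induction is normal. Your entire defect could therefore vanish at the assumed physiological level of 1.5 mM. Neither the muscle RNAi nor the healthy baseline rules that out.

1. Give the first weeks to 1.5 mM calcium, since this could reverse your conclusion. Record mutant and wild type, each with toxin and vehicle, at your present magnesium concentration. Use two electrodes to clamp the muscle, because nonlinear summation can make unequal large responses look alike.

2. Compute quantal content as mean evoked amplitude divided by mean miniature amplitude. Judge each treated group against vehicle for the same genotype and calcium. Your miniatures fall to two thirds, so complete compensation requires a 1.5-fold rise. Compare the vehicle groups as well, since higher calcium may expose weak baseline release.

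3. Should the mutant recover, add 0.7 and 1.0 mM alongside 0.5 mM. The change may be steep, and you should locate it in your own solution.

4. Treat at 0.3 mM, move to 1.5 mM and record straight away. Have everything ready, as seconds to minutes suffice for new induction. Full compensation supports successful induction in low calcium. Start crosses into GluRIIA now, too. Those animals induce potentiation chronically before dissection, so compensation in high but not low recording calcium independently points to expression.

With recovery and a positive switch, conclude that losing the phosphatase makes expression calcium-sensitive. That is worth reporting, because normal synapses compensate throughout this range. With persistent failure and working controls, conclude that it is required at all tested concentrations, which still does not prove a role in initiation. Both outcomes are plausible, since recovery is established for only one pathway and remains unexplained.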